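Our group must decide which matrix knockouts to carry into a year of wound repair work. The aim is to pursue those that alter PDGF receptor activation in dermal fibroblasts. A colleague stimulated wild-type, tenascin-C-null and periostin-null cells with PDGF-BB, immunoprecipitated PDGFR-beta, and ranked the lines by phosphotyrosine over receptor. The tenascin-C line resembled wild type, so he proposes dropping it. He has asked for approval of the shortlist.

Hold the shortlist until surface receptor has been measured in every line. PDGF-BB reaches only exposed receptors, but the ranking divides by receptor from the entire cell. Matrix loss can alter the exposed fraction at constant total. The rejected line might therefore contain two effects that cancel, while a favored line might differ only in receptor access.

1. Plate each genotype for vehicle treatment, ligand treatment and surface labeling in the same experiment.
2. Repeat the immunoprecipitation. Calculate R as phosphotyrosine over precipitated receptor, subtracting any vehicle value.
3. Apply membrane-impermeable biotin to the intact labeling dishes, quench, lyse, and capture on streptavidin. These dishes must be unstimulated, since PDGF causes receptor uptake.
4. Blot for S, captured PDGFR-beta over captured transferrin receptor, and measure total receptor, T, in the input. Probe for any relevant coreceptor, whose availability could also change.
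5. Verify that capture requires biotin, excludes cytosolic proteins, and yields similar transferrin receptor across lines.
6. Normalize R, S and T to the same day's wild type. Compute R × T/S per replicate before averaging. This reduces to R/S when totals match.
7. Tabulate R, S and the corrected index for each line.

Dropping the tenascin-C line is reasonable if all three resemble wild type. If R is normal but the surface fraction has shifted, keep it, because activation per accessible receptor appears altered.

Before committing the year, restore the missing protein and see whether both surface abundance and activation recover. Expressing the receptor in unrelated cells, with and without the protein, can test whether fibroblast factors are needed. Measure migration as well, since cell behavior may follow overall phosphorylation more closely than the index.

The calculation assumes that phosphorylation scales with the starting surface pool, and it does not establish direct regulation. Its support is limited to a different receptor in culture, so base the decision on these lines' own surface measurements.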